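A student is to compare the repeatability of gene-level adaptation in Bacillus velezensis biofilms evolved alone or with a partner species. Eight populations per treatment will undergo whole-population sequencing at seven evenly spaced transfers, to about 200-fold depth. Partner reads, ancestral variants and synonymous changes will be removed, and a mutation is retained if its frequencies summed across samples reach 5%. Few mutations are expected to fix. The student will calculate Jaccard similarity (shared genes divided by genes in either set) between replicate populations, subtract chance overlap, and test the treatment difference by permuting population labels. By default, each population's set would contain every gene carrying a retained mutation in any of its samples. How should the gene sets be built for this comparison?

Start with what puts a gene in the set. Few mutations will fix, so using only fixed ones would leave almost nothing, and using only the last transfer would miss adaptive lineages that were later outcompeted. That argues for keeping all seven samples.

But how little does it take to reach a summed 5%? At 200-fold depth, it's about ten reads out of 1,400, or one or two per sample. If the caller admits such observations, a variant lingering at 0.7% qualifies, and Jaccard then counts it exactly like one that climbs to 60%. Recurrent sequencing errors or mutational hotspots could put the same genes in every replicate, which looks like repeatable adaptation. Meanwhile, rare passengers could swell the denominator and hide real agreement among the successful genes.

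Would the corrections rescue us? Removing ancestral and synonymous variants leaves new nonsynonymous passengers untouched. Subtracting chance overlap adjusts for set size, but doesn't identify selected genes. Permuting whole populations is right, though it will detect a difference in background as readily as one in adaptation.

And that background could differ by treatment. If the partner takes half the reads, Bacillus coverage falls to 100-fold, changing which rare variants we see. Matching Bacillus depth would even out detection, but it wouldn't tell us which variants stayed around. Compare a mutation found at 20% in a single transfer with one found at 6%, 8% and 7% in successive transfers. Raising the cutoff to 10% keeps the first and discards the second, although only the second has been confirmed. Peak height can't stand in for persistence.

That matters because fleeting variants will often hit different genes in different replicates. With four genes shared out of ten, similarity is 0.40, and ten extra private genes halve it. Whichever treatment throws up more fleeting variants gets marked down, even with equally repeatable lasting changes. How large that effect is in these biofilms is something only the data can settle.

So I'd make two sets for each population. One takes all retained mutations, and the other takes only those individually detected at two or more transfers in that population. Calculate chance-corrected similarity and permute labels for each, then present the treatment gaps side by side. A gap that disappears points to the fleeting variants, while one that remains can't be blamed on them alone. Conclusions about lasting change should come from the persistent sets, after checking that adding back high-frequency newcomers from the final sample doesn't overturn them.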